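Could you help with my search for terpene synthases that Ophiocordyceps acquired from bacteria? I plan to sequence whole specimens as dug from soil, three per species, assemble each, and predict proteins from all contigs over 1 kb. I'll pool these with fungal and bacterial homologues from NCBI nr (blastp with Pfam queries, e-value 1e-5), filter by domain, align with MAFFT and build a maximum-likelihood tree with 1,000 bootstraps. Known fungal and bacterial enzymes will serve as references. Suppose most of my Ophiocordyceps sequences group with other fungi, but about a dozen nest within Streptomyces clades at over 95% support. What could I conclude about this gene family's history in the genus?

If the dozen sequences were announced as horizontal transfers and later proved not to be, which step would have failed? The domain filter, reference enzymes and bootstraps all test what a protein is related to. None tests whose genome encoded it, so the error would trace back to sampling and assembly.

That error is likely here. A specimen dug from soil contains fungus, insect remains and bacteria, and Streptomyces are common soil inhabitants rich in terpene synthases. A 1 kb cutoff retains their contigs, and even a fungal gene predictor can call their intronless genes. A few partly assembled strains could supply all twelve sequences, which would nest within Streptomyces with excellent support. Recurrence across three specimens offers little protection, since similar soils carry similar bacteria. Tree artefacts are a weaker explanation for such well-supported nesting.

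The tree therefore supports fungal ancestry for most of the family, while the dozen are most probably contaminants and do not establish transfer. Each candidate's contig should be checked for coverage, composition and the origin of neighbouring genes. Transfer becomes credible if long reads join the gene to unmistakably fungal flanks at fungal coverage, ideally confirmed in a pure culture, with introns or a conserved position across species as further support.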